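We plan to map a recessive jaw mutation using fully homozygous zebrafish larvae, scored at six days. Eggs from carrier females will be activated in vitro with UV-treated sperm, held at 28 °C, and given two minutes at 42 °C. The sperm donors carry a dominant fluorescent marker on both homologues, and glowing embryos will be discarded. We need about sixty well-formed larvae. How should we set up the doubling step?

Stray paternal genes are the usual fear, but your marker will expose embryos fathered by sperm that escaped the UV.

I would think harder about applying a harsh treatment to something that changes from minute to minute. Such a treatment can achieve its purpose at several moments while doing very different amounts of harm, so a sign that it worked says little about what condition the survivors are in.

Your sign will be a skipped cleavage, whereas your map needs readable jaws. If you copy a customary start, at 13 or 22 minutes, or pick whichever time stalls most embryos, you may get plenty of doubled genomes in larvae too deformed to score. Some damaged ones could even pass for mutants.

Health depends on the stage heated, for reasons nobody knows. The best-tolerated moment lies between the customary times, in a gap of about two minutes when the pronuclei are finishing fusion and prophase has not begun. At 28 °C, that means starting at about 18 minutes, though the evidence is modest and your fish may run slightly differently. Shock sibling groups every two minutes from 12 to 24, across several clutches, using a mesh-bottomed tube for sharp transfers. Keep embryos that stall cleanly at either one or two cells. Then choose your time by normal shape at one day and inflated swim bladders at six, counting both against the number treated.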